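Radioactive pyrophosphate goes into the tube, and labelled ATP is counted afterwards. I've been reading about this test for enzymes that activate amino acids. Label reaches ATP only through the reverse reaction, which is probably why an enzyme that works forwards can look dead. Any assay with a second requirement can hide real activity.

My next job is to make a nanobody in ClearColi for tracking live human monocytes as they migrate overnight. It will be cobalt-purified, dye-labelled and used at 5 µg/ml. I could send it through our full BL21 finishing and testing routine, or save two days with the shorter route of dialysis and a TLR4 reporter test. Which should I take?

The short route has a second requirement too. Where the enzyme had to run backwards, an impurity has to signal through TLR4. My monocytes impose no such condition, so I could approve the batch and then film activated cells, believing them undisturbed.

ClearColi protein can indeed pass that test and still stimulate monocytic cells, probably through lipoproteins. I couldn't have guessed that the polymyxin B step used for BL21 protein strongly reduces this activity as well, but it does, so I'll take the full route. Before labelling, I'll mix each milligram with 200 µl of washed resin for 8 hours at room temperature.

Then I'll compare treated and untreated nanobody at equal concentrations on THP-1 reporters with added TLR4, MD2 and CD14, alongside buffer controls. Ordinary reporters can sense synthetic lipopeptide well and barely notice these contaminants. I want 5 µg/ml to read like buffer.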